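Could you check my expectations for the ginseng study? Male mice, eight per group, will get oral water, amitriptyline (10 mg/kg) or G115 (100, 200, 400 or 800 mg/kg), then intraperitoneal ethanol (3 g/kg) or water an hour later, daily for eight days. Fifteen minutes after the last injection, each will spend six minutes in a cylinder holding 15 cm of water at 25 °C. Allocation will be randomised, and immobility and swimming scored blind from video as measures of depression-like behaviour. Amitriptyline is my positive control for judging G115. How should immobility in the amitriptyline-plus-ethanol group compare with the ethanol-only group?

I'm asking first what immobility measures here. It records a mouse not moving, whether through passive coping, sedation or poor coordination. Amitriptyline normally reduces it, but that assumes the animal can swim properly.

Fifteen minutes after 3 g/kg intraperitoneal ethanol, blood alcohol will be near its peak, roughly 300 mg/dL. That causes marked ataxia and hypothermia and approaches the level at which mice lose their righting reflex. Eight days should bring some tolerance, but probably far too little to remove the impairment. Blind scoring cannot separate it from depression-like behaviour.

Then I add amitriptyline, given 75 minutes before the swim. It is a sedating antihistamine and alpha-1 blocker that potentiates ethanol's depressant effects. Its usual reduction in immobility is moderate, so extra sedation could readily cancel or reverse it. If there were no depression-like state at all, I'd still expect ethanol to increase immobility, and G115 could look antidepressant simply by lessening intoxication.

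So I expect the amitriptyline-plus-ethanol group to be as immobile as the ethanol-only group, or more so, with less swimming. It won't be a valid positive control at this timing, and some mice may struggle to keep their heads above water. I'd move the swim to a time when ethanol has cleared, perhaps 24 hours after the last injection, allowing for withdrawal effects. I'd also check locomotion, coordination and body temperature at that time, and confirm that amitriptyline reduces immobility in the water-injected mice.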